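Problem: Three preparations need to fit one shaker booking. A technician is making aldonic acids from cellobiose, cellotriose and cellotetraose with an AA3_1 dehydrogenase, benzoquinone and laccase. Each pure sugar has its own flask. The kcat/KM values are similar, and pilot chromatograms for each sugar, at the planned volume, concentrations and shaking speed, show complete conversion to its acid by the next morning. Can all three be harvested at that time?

Yes, schedule the harvest from the pilots. Single-sugar data can mislead when several chain lengths share one pool of enzyme, because longer chains may then be oxidized sooner than their constants suggest. In that case, each sugar and acid has to be followed in the mixture. Here every flask holds one substrate, so there is no competition between chain lengths. The pilots already represent the reactions that will be run.

Set up the flasks with the same sugar concentration, enzyme doses, benzoquinone and buffer as before. Keep the temperature, fill volume and shaking unchanged, since laccase needs oxygen to regenerate the acceptor. Book the shaker for as long as the slowest pilot took, with a little time to spare.

In the morning, make the usual endpoint check on each flask. Calculate conversion from calibrated concentrations as acid/(acid + remaining sugar), and harvest when it meets your requirement. If a flask lags, check its aeration and enzyme activity and leave it longer. A mixed-substrate experiment would add nothing to this decision.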